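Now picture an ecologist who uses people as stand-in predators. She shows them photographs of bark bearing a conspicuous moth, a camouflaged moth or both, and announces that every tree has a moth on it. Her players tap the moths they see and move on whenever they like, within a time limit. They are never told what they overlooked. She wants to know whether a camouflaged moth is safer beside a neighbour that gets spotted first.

She should tell them that a tree may carry no moths, include some bare bark, and let them leave without tapping. Why? Her promise keeps players hunting until their first catch and no further. Lone moths get caught more often, while catches of pairs hardly change. So when she multiplies the two lone-moth detection rates and subtracts the rate of catching both, she overstates the neighbour's protection. This rests on limited laboratory evidence, so she should pilot it. If empty-handed players nearly always run out the clock, her baseline is probably still inflated.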